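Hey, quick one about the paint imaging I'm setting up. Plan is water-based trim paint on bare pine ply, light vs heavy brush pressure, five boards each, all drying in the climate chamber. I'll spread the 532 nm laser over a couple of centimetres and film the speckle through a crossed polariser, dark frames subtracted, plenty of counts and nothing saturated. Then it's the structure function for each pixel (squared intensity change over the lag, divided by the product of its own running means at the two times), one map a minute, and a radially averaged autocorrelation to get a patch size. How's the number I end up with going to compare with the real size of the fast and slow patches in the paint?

My first thought is that pine grain, brush ridges and the beam profile all put static patterns into the image, and I wouldn't want to be measuring their size. But if a pixel is twice as bright, its squared intensity change goes up fourfold, and so does the product of its running means. The brightness cancels. That would fail with a camera offset, clipping or very dim pixels, and you've dealt with all three. Grain might still appear because earlywood and latewood draw water out differently, or brush marks because ridges dry later, but those are real differences in the paint's mobility.

Then I wonder about blur. The crossed polariser selects multiply scattered light, which wanders sideways before emerging. In a pigmented trim paint I'd roughly expect tens to a few hundred micrometres of spread. That would enlarge features of similar size, but do little to millimetre patches. Residual speckle noise also adds a narrow peak at the origin of the autocorrelation, about one speckle wide, which is easy to separate from the broader decay.

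I also think about shape. If the patches run along the brush strokes or grain, a radial average blends their width and length. It still gives a real characteristic scale, and a glance at the two-dimensional autocorrelation will tell you whether quoting both directions would be more informative.

So I'd expect your number to be a fair measure of the real fast and slow patches, provided they are larger than the optical blur and comfortably smaller than your two-centimetre field. Static brightness shouldn't appreciably bias it. I'd leave the central noise peak out of the fit and use one definition throughout, such as the 1/e distance, remembering that a correlation length is closer to a patch radius than a diameter.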